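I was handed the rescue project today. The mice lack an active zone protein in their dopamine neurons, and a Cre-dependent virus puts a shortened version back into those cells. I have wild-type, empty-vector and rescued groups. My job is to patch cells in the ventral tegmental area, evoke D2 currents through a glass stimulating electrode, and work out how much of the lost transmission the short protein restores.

What stands out is that the genetics are cell-specific and the electrode is not. It will also fire norepinephrine axons, which drive the same D2 receptors. That input would matter little in wild types, but might make up half my empty-vector current, so both mutant groups would look closer to normal than they are.

I need to remove it in every group. With glutamate and GABA receptors blocked, I'll stimulate each minute and average three peaks at baseline, after eight minutes in the α2 agonist UK14,304 (1 µM), and after eight minutes in idazoxan (1 µM). If the current doesn't return, I'll suspect rundown.

Using mouse averages in UK14,304, I'll express each group as a percentage of wild type. The fraction restored is (rescued − empty vector)/(wild type − empty vector). An equal added current cancels from that fraction but inflates the percentages, so I'll check that absolute losses match.

I have little to go on for this region, so those losses will also tell me the input's size here.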